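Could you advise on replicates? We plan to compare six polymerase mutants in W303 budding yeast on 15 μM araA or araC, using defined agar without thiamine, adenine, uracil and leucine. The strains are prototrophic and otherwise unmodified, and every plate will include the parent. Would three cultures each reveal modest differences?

Plate variation needn't trouble you much, since the parent is on every plate. Your replicate count, though, assumes a response to compounds that are inert until the cell processes them. Where the processing enzyme is missing or feeble, vulnerable and robust cells grow alike, however often you repeat the test. These nucleosides need phosphorylating, which your strains do poorly, so you could wrongly conclude that none of the mutations matters.

On your medium the main barrier is the first phosphorylation, and native uptake is sufficient. Integrate human adenosine kinase (ADK) and deoxycytidine kinase (DCK) together in every strain, keeping them prototrophic. No foreign transporter is needed. Blot for both proteins, since unequal expression can imitate a polymerase phenotype.

Then titrate from 10–20 μM on the engineered parent, an engineered Pol δ proofreading mutant and a kinase-free control. Choose a dose that spares the parent but inhibits the mutant, and set your replicate number from the scatter at that dose.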